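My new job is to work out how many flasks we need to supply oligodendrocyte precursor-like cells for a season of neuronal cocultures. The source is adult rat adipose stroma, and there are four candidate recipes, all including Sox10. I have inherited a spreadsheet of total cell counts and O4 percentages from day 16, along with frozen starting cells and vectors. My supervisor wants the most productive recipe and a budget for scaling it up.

The budget depends on the yield of converted cells, and I cannot get that from this spreadsheet. Sox10 is enough to make these cells divide and display O4 while remaining incompletely converted. Multiplying the two columns could reward the wrong recipe twice. Day 16 also precedes the first real conversions, which take three to four weeks.

I need myelin-associated glycoprotein (MAG), which the starting cells lack and which turns up surprisingly early here. Substituting MBP, MOG, CNPase or O1 would fail because untreated cells already show them.

First, I will thaw cells for all four recipes plus empty vector and Sox10 alone, rejecting any marker that is common in either control. Everything gets serum-free medium with EGF, bFGF and PDGF-AA, with the transgenes kept on.

Next, I will fix matched plates around weeks four and six, using 4% paraformaldehyde for ten minutes. I will stain MAG and nuclei, permeabilizing if required, and keep O4 as a supporting stain in separate, unpermeabilized wells.

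Then I will scan whole wells and take the MAG cutoff from empty vector. Only positive cells with small somata and branches count. I will rank on 100 × converted cells / intact nuclei against Sox10 alone, noting colonies and the Sox10-positive fraction because growth also shifts percentages.

Before ordering, I will test the winner for endogenous Olig2 using untranslated-region primers, connexins 29 and 47, and wrapping of several axons. Periaxin and myelin protein zero will check for Schwann cells, which also express MAG. Two weeks with the transgenes off will test stability.

Finally, flasks needed equals cells required divided by converted cells per flask at harvest. This scoring comes from a single laboratory and compact myelin is not assured, so I will verify one flask's yield before committing money.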